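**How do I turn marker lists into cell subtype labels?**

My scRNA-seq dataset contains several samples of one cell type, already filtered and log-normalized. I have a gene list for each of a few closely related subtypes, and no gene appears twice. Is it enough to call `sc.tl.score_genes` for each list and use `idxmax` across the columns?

**Best answer:** That can funnel different subtypes into one label. Strongly expressed markers get ill-fitting controls from the broad top bin, so each column has its own zero point, overlap or not.

Go straight to Adjusted Neighborhood Scoring. Using all samples together, sort genes by mean and delete any markers among the 50 highest. Per list, compute 100-gene rolling averages along the sorted non-list genes. Each marker's controls are the window nearest its mean. Score cells by averaging (marker − mean of its controls) across the list, and then apply `idxmax`.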